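To learn whether membrane-damaging amyloid clusters form on fibrils, biochemists block that route and measure how much activity disappears. But the blocker can also neutralise finished clusters, so those made from free protein get counted as fibril products.

Similarly, S0859 is applied to neurons to inhibit bicarbonate transporters, but can also silence inhibitory GABA receptors, whose effects are then credited to transport. In both cases, one drug reaches the measurement by two routes, and only one is acknowledged.

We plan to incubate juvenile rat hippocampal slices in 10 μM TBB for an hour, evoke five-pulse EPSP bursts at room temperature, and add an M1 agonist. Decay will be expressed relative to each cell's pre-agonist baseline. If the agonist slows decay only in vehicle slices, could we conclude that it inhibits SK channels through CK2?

This inference also rests on one blocker and a signal with several contributors, so any second action is credited to the intended pathway. TBB is the blocker, and decay the signal. TBB can slow decay even with SK blocked, possibly through NMDA receptors. The agonist may then have little left to prolong while still inhibiting SK, falsely implicating CK2. Normalising hides the shift.

Laboratories' results differ, so check before concluding:

1. Wash TBB onto untreated cells for 20–30 minutes, with and without the SK blocker apamin. Slowing in apamin makes the apparent block inconclusive.
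2. After vehicle or TBB incubation, record tail current at baseline, in agonist, then in 100 nM apamin.
3. Implicate CK2 only if TBB protects the apamin-sensitive current from the agonist.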